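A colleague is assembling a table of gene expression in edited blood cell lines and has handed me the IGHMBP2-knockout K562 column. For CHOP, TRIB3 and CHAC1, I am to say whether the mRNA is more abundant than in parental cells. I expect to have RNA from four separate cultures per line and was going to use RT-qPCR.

Is there any reason to do more? Flat transcripts can mislead in this background when they're used to dismiss a mild integrated stress response. ATF4 translation readouts can be somewhat elevated without detectable target induction, and a controlled flow reporter experiment is the way to look for that.

The table, though, asks about the abundance of three mRNAs. RT-qPCR measures exactly that. A brighter reporter couldn't fill in a single row, because it wouldn't tell me whether those genes were induced.

I'll harvest at comparable densities, remove genomic DNA and reverse-transcribe equal amounts of RNA. I'll check primer efficiencies, include no-RT and no-template wells, and normalize to two stable reference genes. RNA from thapsigargin-treated cells will serve as a positive control. Statistics go on the ΔCt values from independent cultures, with fold changes calculated as 2^(−ΔΔCt) if amplification is close to doubling.

Any gene without a measurable rise gets "no detectable induction" and its confidence interval, a statement about that transcript only. I'm booking the qPCR machine.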